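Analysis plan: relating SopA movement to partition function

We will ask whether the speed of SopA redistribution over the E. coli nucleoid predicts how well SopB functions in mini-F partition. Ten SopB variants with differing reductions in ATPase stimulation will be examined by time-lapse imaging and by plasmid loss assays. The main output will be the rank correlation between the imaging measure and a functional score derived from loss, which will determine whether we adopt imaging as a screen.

Choice of score. The correlation requires a score that separates weakened proteins. At the native locus, SopB variants with poor ATPase stimulation cause little extra loss, so their ranks are easily disturbed by counting noise. We could then reject a useful screen. With sopAB expressed from a separate plasmid at about tenfold the native level, these variants raise loss hundreds of times and separate in line with their biochemical defects. We will measure both layouts and derive the functional score from the second.

Constructs. Each sopAB allele, with its Shine-Dalgarno sequence, will be placed under the lac promoter in a low-copy pSC101 vector. The test mini-F will retain sopC and lack sopAB and functional ccdB. The host will be MC1061, which has no LacI, since lower expression in a LacI-producing host narrows the assay window. A matching set will carry each allele at the native locus.

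Measurements. Two-plasmid strains will be pregrown with selection for both plasmids. Cultures will be diluted into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine at 37°C, without mini-F selection. Samples taken at intervals will be plated on LB and replica-plated to selective medium. We will run at least three assays, including wild-type, partition-free and native-locus controls, and immunoblot SopA to document expression.

Estimation. For each assay, we will regress the natural logarithm of the retaining fraction on generations elapsed. A slope b gives a loss per generation of 1 − exp(b). Each variant will be summarized by its mean and spread across assays, separately for each layout. The two layouts will not be pooled, because two-plasmid rates do not represent the stability of the natural plasmid.

Decision. Native-locus rates will be tabulated as the measure of what mini-F tolerates. We will accept or reject the imaging screen on its Spearman correlation with the ten two-plasmid loss rates.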